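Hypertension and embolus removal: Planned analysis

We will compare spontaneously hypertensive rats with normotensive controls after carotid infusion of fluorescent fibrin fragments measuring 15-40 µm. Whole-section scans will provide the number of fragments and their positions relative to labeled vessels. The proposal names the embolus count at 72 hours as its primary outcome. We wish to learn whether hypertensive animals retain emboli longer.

A quick comparison at 72 hours could find zero in both strains and wrongly conclude that they clear emboli equally fast. Small fibrin clots can fall below detection throughout rat vessels and parenchyma within one day, so a real difference could come and go before anyone looked. Their longer survival in mice is an unreliable guide.

The primary outcome will instead be early retention. Because support for this timing is slim, both strains will enter a pilot with collection immediately and after 1, 3, 6 and 24 hours. We will then fix a time at which enough fragments remain for comparison.

All infusions will contain the same low number of contrasting polystyrene microspheres. Brains with few or none will count as delivery failures and be excluded. Retention will equal the fragment-to-microsphere ratio divided by the same strain's ratio immediately after infusion, with the caveat that further fragmentation raises it.

Loss of fibrin will not be interpreted as extravasation, since clots may dissolve in the lumen. Any analysis of extravasation over several days will use the microspheres.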